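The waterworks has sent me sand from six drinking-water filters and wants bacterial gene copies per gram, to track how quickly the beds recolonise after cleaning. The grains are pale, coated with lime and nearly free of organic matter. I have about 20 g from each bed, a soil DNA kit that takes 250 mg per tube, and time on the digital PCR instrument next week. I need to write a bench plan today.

My instinct is to bead-beat the sand, since the bacteria live on it. But even a normal load can cost more DNA than its attached cells supply, possibly by binding what lysis releases. This material resembles lean sediment, so I'll start by taking the cells off.

I'll gently wash 200 mg in 800 µL of 0.12 M sodium phosphate, pH 8, with 50 mg of acid-washed polyvinylpolypyrrolidone, then twice in 400 µL of buffer. Each wash gets 10 minutes at 500×g. The pooled supernatants get 30 minutes at 10,000×g, all at 4 °C. That pellet goes into the bead tube.

Labs disagree on the benefit, and soil can do better with its solids retained, so I need my own check. I'll spike replicates with distinguishable gram-positive and gram-negative cells, then extract pellet, sand and both together. Percent recovery is 100 × copies/µL of eluate × elution volume ÷ copies added. If adding sand lowers it, the sand stays out or gets its own tube. Established biofilm probably clings harder than spikes, so I'll compare native 16S yields and profiles too.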